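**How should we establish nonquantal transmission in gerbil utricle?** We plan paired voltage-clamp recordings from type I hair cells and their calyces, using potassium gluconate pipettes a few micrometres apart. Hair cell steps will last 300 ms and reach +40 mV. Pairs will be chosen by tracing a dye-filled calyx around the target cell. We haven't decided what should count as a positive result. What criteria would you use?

**Best answer:** Most people would first ask whether the two cells are really partners, which your dye fill settles.

The harder problem is that a reservoir of an active substance sits beside the responder, and the command meant to stimulate the sender can also push that substance out. Whenever containment fails in such an arrangement, larger commands deliver larger doses, exactly on cue. Timing and grading then prove little.

Your reservoir is the hair cell pipette, and containment depends on its seal. In young mouse cristae, losing that seal can give graded inward calyx currents with fast and slow phases, probably because positive commands drive K+ onto the calyx. I would suspect the same in gerbil, where it would make you score dead pairs as transmitting. Resistance to glutamate antagonists wouldn't distinguish them.

So define a positive as a calyx response recorded while the hair cell is demonstrably intact. In each block, before leak subtraction, require membrane capacity transients during ±10 mV steps around −100 mV, plus nonlinear activation and tail currents during the larger steps. A straight current-voltage line through the origin, after offset correction, means rejection.

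Also step the calyx by +10 mV and fit its slow relaxation. A time constant matching the evoked response's, or equal calyx jumps at the start and end of the hair cell step, would suggest the artifact. Those signatures come from mouse, so let the hair cell record carry the most weight.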